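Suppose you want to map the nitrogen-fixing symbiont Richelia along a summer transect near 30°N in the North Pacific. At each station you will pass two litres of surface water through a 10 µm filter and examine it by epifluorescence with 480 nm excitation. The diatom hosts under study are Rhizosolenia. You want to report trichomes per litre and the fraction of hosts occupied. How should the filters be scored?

The usual approach is to count orange trichomes on the filter, and its flaw is that it misses any symbiont lacking that colour. In bloom-forming Hemiaulus, the symbiont can fluoresce red and be invisible on filters, so hosts look empty even when nearly all are occupied. This is known from informal observations of H. hauckii in these waters, and the reason is unknown. When such hosts look empty, one gently crushes live cells on glass and looks for trichomes with heterocysts, whatever their colour.

The hosts on this transect, however, are Rhizosolenia. Their Richelia fluoresces orange, and direct filter counts are right for it.

Scan the whole filter, recording each host and the number of trichomes it contains. Divide the trichome total by two litres to obtain abundance. Divide occupied hosts by all hosts examined to obtain prevalence. Name the host in your results, because orange symbionts in Rhizosolenia would not validate a zero in another diatom. For this map, count the filters as usual.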